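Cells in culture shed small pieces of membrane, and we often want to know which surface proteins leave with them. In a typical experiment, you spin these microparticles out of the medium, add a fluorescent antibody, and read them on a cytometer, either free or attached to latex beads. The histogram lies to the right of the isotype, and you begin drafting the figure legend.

Before you finish it, ask where particles without the protein would lie. They may shift just as far, because antibodies can cling to microparticles in ways that neither an isotype nor a particle-free tube reveals.

So make those particles. Take cells confirmed to lack the antigen, ideally several types, and harvest them alongside your test cells under identical serum-free conditions. Give equal amounts of particles the same antibody conjugate at the same concentration, and run a known positive as well.

Specific signal is test fluorescence minus negative particle fluorescence. Believe it only when it repeatedly exceeds the scatter among negative preparations. Matching shifts mean that you detected no specific staining, although a little antigen could still be there.

Latex offers another surface to cling to, and laboratories differ on whether blocking cures that. Check each antibody against blocked beads with no particles. If they fluoresce, try staining and washing your particles before attaching them. Whichever order you adopt, the antigen-negative particles go through it too.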